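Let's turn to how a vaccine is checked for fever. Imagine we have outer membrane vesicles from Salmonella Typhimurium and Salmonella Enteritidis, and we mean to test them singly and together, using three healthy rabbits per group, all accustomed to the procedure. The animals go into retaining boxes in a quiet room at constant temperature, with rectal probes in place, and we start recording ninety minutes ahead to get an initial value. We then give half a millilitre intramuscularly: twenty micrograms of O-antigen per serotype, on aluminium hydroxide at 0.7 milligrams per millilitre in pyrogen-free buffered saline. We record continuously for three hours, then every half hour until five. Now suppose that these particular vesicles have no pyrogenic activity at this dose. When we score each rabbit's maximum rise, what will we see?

With the vesicles assumed inactive, any rise must come from the vehicle, the handling or normal fluctuation. Half a millilitre at 0.7 mg/mL delivers 0.35 mg of adjuvant, roughly 0.1 to 0.2 mg/kg in a 2 to 3 kg rabbit. Aluminium hydroxide causes local inflammation over hours to days, but this small depot is unlikely to produce measurable fever within five hours. The injected fluid is thermally trivial: even at 20 °C below body temperature, it absorbs about 40 J, against a heat capacity of roughly 9,000 J per degree.

Restraint and injection can shift temperature, but habituation and ninety minutes of settling should limit this to roughly one or two tenths of a degree. Normal fluctuation around a baseline near 39 °C is of similar size. Because the score selects the highest reading over five hours, it will usually be slightly positive even without a pyrogen. That bias would have to approach 0.5 °C to resemble a febrile response, which should be uncommon under these conditions.

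The expected result is therefore an essentially flat trace, with maximum rises of roughly 0 to 0.3 °C and an occasional rabbit a little higher. Animals that only drift downward are conventionally scored as zero. Three-rabbit sums should typically be around 0.3 to 0.8 °C, below the classical 1.15 °C pass limit, although that limit was devised for intravenous testing. The Typhimurium, Enteritidis and combined groups should look alike, despite the combination containing 40 µg of O-antigen in total, and all should read as non-pyrogenic.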